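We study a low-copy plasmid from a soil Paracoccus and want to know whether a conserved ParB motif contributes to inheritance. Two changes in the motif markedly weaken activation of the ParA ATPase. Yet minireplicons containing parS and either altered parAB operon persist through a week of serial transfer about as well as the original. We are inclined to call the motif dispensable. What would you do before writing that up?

I would test those alleles with the proteins coming from another plasmid. When partition genes adjoin their centromere, a considerably weakened system can still look stable, even under a constitutive promoter.

Make a parS-bearing minireplicon free of parAB and any killing module. Place each whole operon on a compatible low-copy vector that replicates in Paracoccus. Find an expression level at which the original operon fully stabilizes the minireplicon, and confirm that empty vector allows clear loss.

Next, transfer cultures with antibiotic for the operon vector only. If F is the proportion retaining the minireplicon and n is elapsed generations, loss per generation equals 1 − (Fₙ/F₀)^(1/n). Express each mutant relative to wild type, with the empty-vector rate beside it. Before assigning any increase to ATPase activation, check protein levels, copy number and ParB binding to DNA, ParA and itself.

This unmasking is known from a few mini-F alleles, so publish both arrangements to show whether it applies here. Loss only with separate supply would mean that the changes impair partition in a way the native arrangement tolerates.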